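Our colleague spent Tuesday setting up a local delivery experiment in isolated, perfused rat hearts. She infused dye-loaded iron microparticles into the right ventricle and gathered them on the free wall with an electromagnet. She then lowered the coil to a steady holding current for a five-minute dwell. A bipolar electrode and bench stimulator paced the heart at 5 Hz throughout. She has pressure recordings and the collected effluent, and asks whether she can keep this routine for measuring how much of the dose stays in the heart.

The routine suits her purpose, and she should keep the holding current.

A field that stays on causes trouble when loose particles must themselves trigger the beats. They apparently need to come away from the wall and strike it afresh, which requires switching the field off for most of each cycle. In her preparation, the electrode triggers the beats. The particles only have to stay put, and interrupting the field would give the flow a chance to remove them.

She can go ahead with an ordinary retention measurement.

1. Fix the distance from the coil tip to the ventricle, and record the field at that distance for both the collection and holding currents.
2. Find the electrical pacing threshold, set the stimulator to about twice that value, and confirm that a pressure pulse follows every stimulus.
3. Keep perfusion, temperature and pacing rate the same for all hearts, since flow and contraction can affect retention.
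4. Infuse a known mass of particles under steady current, using the same collection time in every preparation. Rinse the syringe and line into a separate tube, and subtract the iron recovered there to obtain the delivered dose.
5. Maintain the holding current for the whole dwell. Watch the current and coil temperature so that heating neither changes the field nor warms the tissue.
6. Collect all effluent from the start of infusion, and measure its iron against a perfusate blank. Calculate the retained fraction as (delivered iron − effluent iron) / delivered iron.
7. Freeze the heart with a magnet in place, and inspect unwashed cryosections to see where the particles lie.
8. Repeat the procedure in hearts with the coil off, to learn how much iron lodges without magnetic help.

She should report retention for each heart, along with the difference between the magnet and control groups.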